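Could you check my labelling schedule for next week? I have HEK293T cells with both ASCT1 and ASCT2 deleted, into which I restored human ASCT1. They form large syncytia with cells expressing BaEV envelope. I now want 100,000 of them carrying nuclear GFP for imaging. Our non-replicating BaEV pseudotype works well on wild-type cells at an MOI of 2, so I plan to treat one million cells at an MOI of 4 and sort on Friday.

Titres come from counting transduced cells in a permissive line, where BaEV enters mainly through ASCT2. Syncytia arise from cell-to-cell fusion, which does not predict vector entry. Human ASCT1 supports fusion well, yet its effective titre can be about a thousandfold lower. Your million cells might yield only hundreds to a few thousand sorted positives.

Since you only need nuclear GFP, I would deliver it with VSV-G. If you have to use BaEV, follow this plan.

1. Pilot several doses on this clone, wild-type cells and the unrescued knockout, all treated identically. Count about 100 positives, and subtract the knockout background to get the fraction f.
2. Calculate r = −ln(1 − f)/MOI, and use f = 1 − exp(−r × MOI) within the tested range.
3. Plan to sort 100,000/(f × recovery) cells. With f = 0.002 and 50% recovery, that is 100 million.
4. If that is too many, sort a few, expand them and recheck receptor expression.

Evidence on the gap's size is limited and clones differ, so let the pilot decide.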